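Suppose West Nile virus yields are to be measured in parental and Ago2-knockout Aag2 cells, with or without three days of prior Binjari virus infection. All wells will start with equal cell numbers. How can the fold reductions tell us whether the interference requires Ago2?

Acute Binjari infection costs the knockout over half its viability within about four days, whereas parental cells lose roughly a quarter.

Fold reduction equals challenge-only yield divided by doubly infected yield. Only the denominator comes from Binjari-damaged cells, so damage cannot cancel out, and it probably enlarges the knockout's ratio. Comparing ratios therefore mixes genotype with health, despite equal seeding.

Hence, measure each line's viability against its uninfected control by MTT at challenge and harvest. Compare ratios only if both stay comparably healthy with similar intracellular Binjari loads. Otherwise, report the parental ratio and leave Ago2's involvement undecided.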